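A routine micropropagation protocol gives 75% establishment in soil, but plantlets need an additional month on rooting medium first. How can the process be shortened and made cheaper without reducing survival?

I'd drop the rooting medium and root the shoots directly in plugs, so that rooting and acclimatization happen together. This ex vitro rooting removes a sterile transfer, a batch of medium and a month of culture room space, and typically saves two to four weeks overall. Survival is often as good or better, because roots formed in agar are easily damaged at planting.

1. Start with sturdy shoots about 2 to 4 cm long, rejecting glassy ones. Lower the cytokinin in the last multiplication passage, since carryover inhibits rooting.
2. Harden them during that same passage with vented lids and somewhat brighter light for the last week or two.
3. Rinse off the agar and dip the cut bases for about five seconds in 500 to 1,000 mg/L IBA, or use 0.1% IBA powder. Easy species may need none, while woody ones may need 2,000 to 3,000 mg/L.
4. Insert them into clean, moist 1:1 peat and perlite. Keep waiting shoots on wet paper under a lid, as they wilt within minutes.
5. Hold them under fog or domes at 90 to 95% humidity and 22 to 25°C, in shade.
6. Once roots appear, usually in two to three weeks, vent gradually over 7 to 14 days and feed at quarter strength.

Before switching, compare about 100 shoots per method, preferably over two batches. Judge by cost per established plant and count from the starting shoots, since the present 75% may exclude those that never rooted. Early wilting calls for more humidity, basal rot for better drainage, and healthy but rootless shoots for more auxin.

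If the species roots poorly this way, give it three to seven days on half-strength MS with 1 to 3 mg/L IBA, then plant out before roots emerge. For really difficult material, root in sterile plugs with liquid medium in vented vessels, which saves less but shortens weaning and avoids root disturbance.

If your plantlets come from somatic embryos and have weak taproots, try 30 g/L glucose instead of sucrose in the conversion medium only. In black pepper, this can give roots sturdy enough to skip the rooting passage and improve survival. Other species may prefer sucrose or maltose, so first follow at least three vessels per sugar through hardening.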